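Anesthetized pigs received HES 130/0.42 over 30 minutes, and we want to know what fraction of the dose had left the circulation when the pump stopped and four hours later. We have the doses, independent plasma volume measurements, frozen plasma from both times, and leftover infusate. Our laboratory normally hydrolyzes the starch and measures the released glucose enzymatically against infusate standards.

The fraction lost is 1 − CV/dose, where V is plasma volume, so any underestimate of concentration C masquerades as loss.

Hydrolysis releases T glucose units, of which a fraction DS carries hydroxyethyl groups. The enzyme sees only the remainder, U = T(1 − DS). Infusate calibration effectively divides U by 1 − DS₀, the infusate's unsubstituted fraction. Therefore:

Enzymatic result = C × (1 − DS)/(1 − DS₀).

This equals C only if substitution stays unchanged. But cleavage and elimination operate while the pump runs, and most of the rise in DS precedes the first sample. If DS moves from 0.42 to 0.53, about a fifth of the circulating starch is wrongly counted as gone.

You therefore need T. Digest plasma and standards in hot alkali, precipitate with ethanol, hydrolyze with acid, and neutralize. Measure total glucose with o-toluidine, and use C = standard concentration × T(sample)/T(standard) at both times.

Expect values roughly 15–30% above enzymatic ones. That range rests on limited pig data, so check it by running both assays on each hydrolysate.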